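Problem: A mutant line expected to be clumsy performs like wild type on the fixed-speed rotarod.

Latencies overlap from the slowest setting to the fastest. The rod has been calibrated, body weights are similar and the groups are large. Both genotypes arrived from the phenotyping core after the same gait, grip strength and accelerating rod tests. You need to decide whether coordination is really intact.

Repeat the test in age-matched littermates that have never been on a rotarod. The core's few sessions may have taught the mutants enough to erase a visible deficit at every setting. Shared schedules and large groups cannot correct this, because genotypes can profit differently from practice.

If you have no naive mice, introduce rapid direction reversals and rerun the standard test within days. Impairment only in naive mice or on reversals suggests compensation, although the evidence is thin and reversals also add difficulty. Meanwhile, name the earlier training in the sentence that reports your null.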